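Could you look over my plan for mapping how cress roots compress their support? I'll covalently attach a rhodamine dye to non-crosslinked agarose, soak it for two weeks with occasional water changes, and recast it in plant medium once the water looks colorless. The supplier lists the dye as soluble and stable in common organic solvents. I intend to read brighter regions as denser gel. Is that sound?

Check fluorescence recovery after photobleaching before planting. Colorless washes can hide unbound dye. It can persist for weeks in FAM-labeled agarose, making it a risk with your rhodamine.

My first choice is to dissolve the agarose in DMSO, precipitate with acetone, soak in acetone overnight, then rinse and dry. This works for two aminooxy dyes on periodate-activated agarose, but yours needs verifying. Bleach spots in recast gel under plant medium and watch for up to two hours. Accept any wash that leaves them dark while a gel spiked with free dye recovers.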